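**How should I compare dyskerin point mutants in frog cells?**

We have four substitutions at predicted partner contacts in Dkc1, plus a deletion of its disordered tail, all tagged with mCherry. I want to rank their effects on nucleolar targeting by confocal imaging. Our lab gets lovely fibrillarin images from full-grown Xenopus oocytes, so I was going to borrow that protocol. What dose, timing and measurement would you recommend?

**Best answer:** The choice of cell matters most, and for dyskerin you should start with embryos. In a full-grown oocyte, your fusion has to join nucleoli that already exist. Fibrillarin manages this, as do Gar1 and Nhp2, but tagged dyskerin reaches the nucleus without detectably accumulating in nucleoli. Its sites are probably occupied by copies that rarely exchange, so wild type and mutants could all look equally defective. It does accumulate in embryos, where cells keep building new complexes. The evidence is thin and the mechanism unproven, so check with your own wild type.

1. Inject full-length, wild-type mRNA at the one- or two-cell stage. Give sibling embryos tagged fibrillarin as a positive control.

2. Try 100–500 pg, treating that as a general starting range, and settle on the lowest dose you can see clearly.

3. Image about a day later, once gastrulation is over and nucleoli have formed.

4. In unwashed nuclei, calculate (nucleolar intensity − background) / (nucleoplasmic intensity − background). A value near or below one means no enrichment. Continue only when the wild type is clearly above that.

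5. Measure the mutants under the same conditions. Keep the contact substitutions separate from the tail deletion, and check that the deletion spares partner-binding sites, or you will confuse the two effects.

6. If a mutant loses enrichment, fuse its mCherry version to an anti-GFP nanobody and coexpress GFP-fibrillarin. Recruitment shows that it can still enter the compartment.

If you want an oocyte comparison, inject about 1 ng of wild-type mRNA, wait one to three days, and isolate nuclei under oil. Should nucleoplasmic glow hide the nucleoli, isolate some in oocyte Ringer's solution and let soluble protein escape for 20 minutes, using those for viewing only. If intact, nuclear dyskerin fails there while fibrillarin works, more mRNA is unlikely to help.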